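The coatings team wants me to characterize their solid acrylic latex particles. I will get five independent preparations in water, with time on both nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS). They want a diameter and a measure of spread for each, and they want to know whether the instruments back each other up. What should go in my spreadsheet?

My instinct is to convert the NTA counts to intensity weighting, since DLS weights by brightness. But matching the weighting can worsen agreement. In extruded phosphatidylcholine vesicles, thin-shell conversion barely reconciles the means and makes samples look more uniform than DLS indicates. Whether solid latex behaves that way is unsettled, so I shouldn't assume either a benefit or the same shortfall.

I'll get replicate cumulant diameters and polydispersity indices (PDI) for all five preparations. For NTA, I'll drop short tracks and estimate each number distribution by iterative maximum likelihood. Then I'll make a converted copy, multiplying each bin by its solid-sphere scattering intensity at our DLS wavelength and angle and renormalizing. Each version gets a mean and a relative variance (RV), which is variance over squared mean.

The spreadsheet therefore needs both RVs beside the replicate PDIs. I'll report both weightings where converted RV proves as close or closer, and send the team the number-weighted results alone if converted RV is consistently low and further from PDI.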